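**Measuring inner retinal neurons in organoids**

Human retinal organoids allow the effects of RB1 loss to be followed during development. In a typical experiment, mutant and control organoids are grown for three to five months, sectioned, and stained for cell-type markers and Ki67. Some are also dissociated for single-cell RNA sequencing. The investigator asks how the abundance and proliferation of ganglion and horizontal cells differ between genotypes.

Staining counts arise from every cell that makes the chosen protein. After RB1 loss, dividing cone precursors can make both SNCG and PROX1. Sections may therefore suggest multiplying ganglion and horizontal cells while sequencing, annotated from many genes, shows their shares declining. Pairing two neuronal markers offers uncertain protection because several are affected, and adjacent tumor maps cannot identify individual cells.

Every counting section should instead carry a nuclear stain, Ki67, one neuronal marker and one cone-lineage marker. RXRγ reveals the precursors but also labels some normal ganglion cells. If it excludes control neurons, try CRX or OTX2 and verify tumor labeling.

Score cells through z-stacks, accepting only lineage-positive, cone-negative cells as candidate neurons. The cycling fraction is the Ki67-positive share of these candidates. Contamination is the cone-positive share of all lineage-positive cells, calculated for each antibody and genotype. Give numbers per organoid as well, because tumor growth dilutes percentages.

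Since this scheme lacks formal validation, compare it with sequencing where possible, and test remaining cycling candidates for VSX2 to detect progenitors.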